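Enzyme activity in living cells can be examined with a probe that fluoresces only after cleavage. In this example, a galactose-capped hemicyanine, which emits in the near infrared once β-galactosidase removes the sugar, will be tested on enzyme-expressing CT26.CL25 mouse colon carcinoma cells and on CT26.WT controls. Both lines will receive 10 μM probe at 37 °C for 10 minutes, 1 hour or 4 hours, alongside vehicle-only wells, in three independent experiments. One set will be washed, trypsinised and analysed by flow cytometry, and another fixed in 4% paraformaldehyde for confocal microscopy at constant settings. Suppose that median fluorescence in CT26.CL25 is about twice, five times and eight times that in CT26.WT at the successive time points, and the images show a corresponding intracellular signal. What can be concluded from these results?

Your comparison rests on both lines receiving the same treatment while differing in β-galactosidase expression, so an artefact would need to favour CT26.CL25 increasingly over time.

Toxicity is worth considering, because cationic hemicyanines can accumulate in mitochondria, and the expressing cells will generate more free dye. However, damage would have to create an eightfold difference in the median, affecting much of the population. Separation already appears at 10 minutes, washing removes detached cells, and leaky cells would tend to lose enzyme and dye. Substantial poisoning at 10 μM over these times is therefore an unlikely explanation, although the data do not establish that the probe is harmless.

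Handling could also alter the signal. Washing and trypsinisation allow some dye to escape, while cleavage can continue until measurement, so the shortest labelling time is approximate. Paraformaldehyde can redistribute an unanchored dye, which limits claims about particular organelles. Neither plausibly creates the growing difference, especially as the flow samples are unfixed, the imaged samples avoid trypsin, and the two agree. The DMSO or other vehicle is shared, and any background from endogenous lysosomal β-galactosidase or uncleaved probe would tend to reduce the ratio.

You can conclude that the probe enters living cells and reports their β-galactosidase activity, distinguishing CT26.CL25 from CT26.WT within about 10 minutes and giving the best contrast of the times tested at 4 hours. The twofold, fivefold and eightfold values describe accumulated fluorescence contrast and should not be read as ratios of enzyme activity.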